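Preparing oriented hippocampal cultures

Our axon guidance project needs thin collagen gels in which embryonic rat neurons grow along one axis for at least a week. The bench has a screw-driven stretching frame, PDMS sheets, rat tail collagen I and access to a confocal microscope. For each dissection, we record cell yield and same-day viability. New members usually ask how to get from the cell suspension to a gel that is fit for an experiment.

Step 5 matters most. Letting the gel set on the frame seems careful, but releasing it afterwards can kill most neurons by day 3, even rounded ones that stain well at two hours.

1. Calibrate each collagen lot by imaging a labelled sample. Choose the earliest release that aligns well after short fibrils appear, because temperature, pH, concentration and lot all shift gelation.
2. Treat a well about 0.35 mm deep, in 1 mm PDMS, with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for two hours. Rinse and dry it. The coating makes collagen grip the silicone.
3. Extend the mould by 30–40%, since further stretch adds little. Mount it so that the desired growth direction is perpendicular to the pull.
4. Fill it with neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml. Keep the mixture ice-cold until loading to delay assembly.
5. **Release at the calibrated time, normally about five minutes at room temperature.** Young fibrils seem to rotate in the liquid and guide later assembly. A completed network buckles and probably passes harmful stress to cells. Holds of up to 15 minutes can still align fibrils, but may not spare neurons.
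6. Incubate the relaxed mould for 30 minutes at 37 °C, so that the gel is firm before you add medium.
7. On day 3 or later, run live/dead and metabolic assays alongside an unstretched control. Earlier readings can miss delayed death.
8. Average cos(2θ) for fibrils and for neurites at several depths, where θ is the angle from the desired direction. Zero means no net alignment and one means perfect alignment. Survival alone says nothing about orientation.

Recast anything released after setting. Delayed death is documented only qualitatively, for one neuron type at 50% stretch, so retain step 7 whenever you change cells or strain.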